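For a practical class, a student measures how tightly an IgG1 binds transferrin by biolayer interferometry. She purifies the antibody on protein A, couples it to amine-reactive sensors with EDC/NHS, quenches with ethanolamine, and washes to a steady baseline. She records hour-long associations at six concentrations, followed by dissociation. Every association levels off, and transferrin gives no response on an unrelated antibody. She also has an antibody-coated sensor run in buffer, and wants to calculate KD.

**1. Under what circumstances would a buffer reference miss antibody loss?**

It can do so when the antibody is held by protein A or an Fc receptor. Certain antibodies let go of these partners faster after binding antigen, which the reference never encounters. The extra loss can cancel continuing binding and make a curve flatten early.

**2. Could that explain her level curves?**

No. EDC/NHS coupling joins the antibody to the sensor through amide bonds, which transferrin binding will not break. Protein A served only for purification, so there is no capture interaction to weaken. Her buffer sensor is a suitable measure of drift, and she needs neither a release test nor a loss term.

**3. How should she obtain KD?**

She should subtract the buffer trace, fit association and dissociation globally with a 1:1 model, inspect the residuals, and calculate KD = koff/kon. As a routine cross-check, she can fit the plateau responses to Req = Rmax·C/(KD + C), where C is transferrin concentration and Rmax is the saturating response.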